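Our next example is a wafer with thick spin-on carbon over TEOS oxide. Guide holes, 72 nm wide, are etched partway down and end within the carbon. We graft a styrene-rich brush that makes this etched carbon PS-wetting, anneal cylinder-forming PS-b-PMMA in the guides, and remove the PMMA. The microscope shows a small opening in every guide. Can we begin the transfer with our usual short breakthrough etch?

These openings arise because PS lines the walls and PMMA gathers centrally, leaving a hole when removed. Their depth depends on the floor. Exposed oxide can stay PMMA-wetting despite the brush, collecting a separate PMMA layer with a thick PS plug on top. But our guides end in carbon, so the polymer never touches oxide, and the floor prefers PS just as the walls do. So yes, use the short breakthrough. The expectation of little residue on such floors comes from simulation, so confirm it in your routine cross section.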